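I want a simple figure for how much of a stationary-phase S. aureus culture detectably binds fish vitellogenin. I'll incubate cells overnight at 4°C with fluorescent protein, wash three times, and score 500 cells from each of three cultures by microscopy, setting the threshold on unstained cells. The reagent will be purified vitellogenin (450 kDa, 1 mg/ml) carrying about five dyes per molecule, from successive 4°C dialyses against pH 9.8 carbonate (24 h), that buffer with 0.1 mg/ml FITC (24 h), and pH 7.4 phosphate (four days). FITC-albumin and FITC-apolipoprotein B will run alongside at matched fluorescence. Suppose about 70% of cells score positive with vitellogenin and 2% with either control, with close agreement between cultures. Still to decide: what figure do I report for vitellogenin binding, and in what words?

Vitellogenin at 1 mg/ml is about 2.2 µM, against roughly 260 µM FITC during labelling. The first question is whether this treatment changes how it binds. Five dyes add about 2 kDa to 450 kDa and modify roughly 2% of a few hundred lysines. Two days at pH 9.8 in the cold is close to ordinary labelling conditions, with four days at neutral pH afterwards. To manufacture a 70% result, the treatment would have to create substantial new stickiness. That is not strictly excluded, but it is unlikely with such light modification, and blocking a binding site would tend to lower the count. The 2% controls also show that attached fluorescein alone does not make a protein stick.

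Leftover free dye could stain cells directly, since it starts in roughly hundredfold excess. However, a molecule of about 390 Da equilibrates across dialysis tubing in hours, so four days with ordinary buffer changes should reduce it by orders of magnitude, while hydrolysis removes some of its reactivity. Three washes reduce it further, and similarly prepared controls would reveal significant carryover.

Those washes could also remove weakly bound protein, but that is part of what detectable binding means in this assay. It only prevents calling the remaining 30% incapable of binding.

The figure to report is about 70%. Suitable wording is: "Approximately 70% of stationary-phase S. aureus cells detectably bound FITC-labelled vitellogenin after overnight incubation at 4°C and three washes, compared with 2% for fluorescence-matched FITC-albumin or FITC-apolipoprotein B (three cultures, 500 cells each, threshold set on unstained cells)."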